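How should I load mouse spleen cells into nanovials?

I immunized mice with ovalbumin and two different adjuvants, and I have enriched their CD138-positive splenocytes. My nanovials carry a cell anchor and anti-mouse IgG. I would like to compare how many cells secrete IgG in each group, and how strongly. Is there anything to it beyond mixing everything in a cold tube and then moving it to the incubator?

Loading on ice is standard, but chilled plasma cells still leak IgG, which sticks to neighboring nanovials and makes non-secretors look positive. Later washing won't undo that. Put unconjugated anti-mouse IgG into the cell suspension at about 25 µg/mL before combining it with the nanovials. Load cold, then rinse this blocker away before warming so it cannot steal your real signal. Allow only about 30 minutes at 37 °C, as saturation hides differences between cells. The dose is a starting guess for mice, so compare IgM-positive cells' background with and without it.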